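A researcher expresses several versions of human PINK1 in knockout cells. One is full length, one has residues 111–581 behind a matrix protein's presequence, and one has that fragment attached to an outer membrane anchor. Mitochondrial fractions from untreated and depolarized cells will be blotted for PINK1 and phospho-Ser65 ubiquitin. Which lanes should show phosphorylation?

The two fusions carry the same fragment, but only the presequence sends it through the TOM complex. To see why this matters, write the band's origin roughly as:

Phospho-ubiquitin ∝ PINK1 amount × fraction activated × substrate recognition.

Predicting from abundance assumes that the second factor is constant. Activation, however, appears to occur when depolarization stalls PINK1 at TOM. It also needs the predicted helix starting at Ile111, which packs against the C-terminal extension. An anchor can raise the first factor while leaving the second near zero.

So expect signal from depolarized wild type and HSP60, OTC or F1-ATPase beta presequence fusions, and little or none in either anchored lane.

To test this, separate the factors. After three hours of vehicle or 10 µM CCCP, measure PINK1, phospho-Ser228 and phospho-ubiquitin, with D384A as the inactive control. Confirm OPA1 cleavage. Divide each signal by a mitochondrial loading control, then by the corresponding depolarized wild-type ratio.

Evidence on anchors is narrow and laboratories disagree, with some reporting Parkin recruitment that could reflect amplification of weak activity. Check your fusion by titrating expression and comparing recruitment with phosphorylation.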